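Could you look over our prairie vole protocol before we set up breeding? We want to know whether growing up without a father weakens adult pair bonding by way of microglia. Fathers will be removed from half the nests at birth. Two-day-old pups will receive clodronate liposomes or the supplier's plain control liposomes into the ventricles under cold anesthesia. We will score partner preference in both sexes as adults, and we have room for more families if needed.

Use that room for saline-injected and uninjected pups, from both fathered and fatherless nests. As written, every control pup is chilled, injected and given liposomes that its microglia will ingest. Father absence might weaken bonding only on top of those challenges, and protection by clodronate would look just like the result you hope for.

When the scores arrive, find the fatherless minus fathered difference for each treatment, keeping the sexes apart. Compare the differences using interaction contrasts and their confidence intervals, allowing for shared litters.

You can argue for microglial involvement in father absence itself if bonding suffers about equally with no injection, saline and plain liposomes, but less with clodronate. If it suffers only with plain liposomes, suspect the carrier. If saline voles share the deficit and uninjected voles escape it, suspect the chilling or injection.

The warning comes from slim evidence in rats, and it may not apply to voles. Take some brains a day after saline or plain liposomes and see whether the proportion of unbranched microglia moves either way.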